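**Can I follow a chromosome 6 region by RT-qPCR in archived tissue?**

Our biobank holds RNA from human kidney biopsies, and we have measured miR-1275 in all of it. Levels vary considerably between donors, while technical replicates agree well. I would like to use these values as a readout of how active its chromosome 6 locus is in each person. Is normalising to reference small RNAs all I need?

**Best answer**

Normalising cannot tell you where an RNA originated. Both miR-1275 and miR-4466 also match transcribed ribosomal DNA, which older assemblies largely lack. Search a telomere-to-telomere assembly with the mature sequence and regard every full match as a possible source.

Transcribed repeats need not supply mature RNA, and in some cells the miR-1275 signal may depend entirely on chromosome 6. Findings conflict, so compare mature levels in sequence-confirmed knockout and parental kidney cells. Until then, report your values as miR-1275 abundance without assigning them to a locus.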